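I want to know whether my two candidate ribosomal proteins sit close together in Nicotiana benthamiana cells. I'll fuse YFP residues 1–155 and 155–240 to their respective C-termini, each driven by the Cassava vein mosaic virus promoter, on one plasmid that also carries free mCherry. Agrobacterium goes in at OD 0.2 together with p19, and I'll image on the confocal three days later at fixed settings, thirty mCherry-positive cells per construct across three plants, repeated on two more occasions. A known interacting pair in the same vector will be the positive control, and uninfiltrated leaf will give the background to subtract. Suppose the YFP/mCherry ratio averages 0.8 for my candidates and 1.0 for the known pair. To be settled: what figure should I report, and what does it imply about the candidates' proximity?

The ratio measures proximity only if YFP assembly depends on the attached proteins. Fragments split at residue 155 can associate by themselves, and the assembled fluorophore is effectively irreversible. A strong promoter, p19 and three days of expression favour its accumulation. Ribosomal proteins may also concentrate together in the nucleolus, increasing chance encounters without being neighbours on the ribosome.

To change the interpretation, this background would have to be a substantial fraction of the positive signal, which is entirely plausible under these conditions. Nothing here measures it. Uninfiltrated leaf supplies only autofluorescence, mCherry corrects for delivery and general expression, and the known pair shows that complementation works. Unrelated proteins could also give 0.8.

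The figure can be reported descriptively as a YFP/mCherry ratio of 0.8, or 80% of the positive control, but it establishes neither proximity nor interaction strength. Deciding requires a negative pair in the same vector, ideally each candidate with a similarly localised ribosomal protein known to lie far away, or an interface mutant, with comparable fusion levels confirmed by immunoblot. Only a signal clearly above those controls would support proximity, preferably confirmed by FRET-FLIM.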